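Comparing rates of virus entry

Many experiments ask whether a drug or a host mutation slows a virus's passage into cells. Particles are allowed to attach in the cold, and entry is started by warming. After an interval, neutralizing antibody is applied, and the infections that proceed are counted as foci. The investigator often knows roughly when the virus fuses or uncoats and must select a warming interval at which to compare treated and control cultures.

That interval must be measured for the particular combination of virus, cells and antibody treatment. Reasoning from the order of entry steps fails because antibody escape is not a direct measure of internalization. Human astrovirus 1 reaches half-maximal genome release in roughly three quarters of an hour, yet may need an hour for half-escape from a monoclonal and two from serum. The cause is unsettled, and the evidence is too limited to supply a conversion factor. Metapneumovirus, in contrast, can pass half-escape within about ten minutes.

Begin by standardizing the antibody and its concentration, contact time and temperature. Establish that it abolishes nearly all foci when added before warming. Next, sample untreated cultures at 5, 10, 20, 30, 60, 120, 180 and 240 minutes, and calculate:

Escaped fraction = foci with antibody / foci without antibody.

Widen the range until points lie on both sides of 0.5, and use the interpolated crossing for comparisons. Much earlier, controls have too few foci, while much later, delayed virus catches up. Normalize every treatment to its own antibody-free cultures, and recalibrate whenever the stopping procedure changes.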